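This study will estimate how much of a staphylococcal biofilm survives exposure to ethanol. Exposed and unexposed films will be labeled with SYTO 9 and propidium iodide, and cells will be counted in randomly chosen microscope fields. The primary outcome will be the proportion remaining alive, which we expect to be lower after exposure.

After ethanol, many green cells in such films can be hollow rings, which are probably damaged but resemble live cells in widefield images. Because laboratories' results disagree, we will examine our own unexposed, exposed and ethanol-killed samples by structured illumination and plate duplicates. Filled green cells (I), red-centered cells (R) and rings (H) will be recorded separately. Frequent rings in healthy controls will prompt SYTO 9 titration before scoring. Provided rings accumulate as colonies decrease, we will treat them as damaged and report I/(I+R+H) as intact. Survival conclusions will rest on plating.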